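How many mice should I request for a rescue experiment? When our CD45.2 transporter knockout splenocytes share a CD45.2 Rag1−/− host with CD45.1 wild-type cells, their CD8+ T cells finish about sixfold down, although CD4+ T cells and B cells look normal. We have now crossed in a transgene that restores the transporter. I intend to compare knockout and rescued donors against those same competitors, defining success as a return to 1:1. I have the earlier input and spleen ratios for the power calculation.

Ratios like yours arise from two influences together: the gene and the donors' congenic backgrounds. Background alone can put CD45.1 CD8+ cells two- to tenfold ahead in these hosts while leaving CD4+ and B cells level. There may thus be no defect to rescue, and a perfect rescue might never reach 1:1. Powering for a sixfold change could also leave you with far too few mice.

1. Establish the defect first. Transfer knockout and wild-type littermate CD45.2 cells into parallel groups with shared CD45.1 competitors, matching hosts, sex, dose and harvest day. The bias is sparsely documented and too variable for a borrowed value.
2. Measure each lineage in the inoculum and spleen, then express each recipient as L = log2[(CD45.2/CD45.1 recovered)/(CD45.2/CD45.1 injected)].
3. Calculate D as mean knockout L minus mean wild-type L, with a confidence interval that treats experiment as a block. This assumes the two influences multiply. For example, if background contributed threefold, your gene would contribute only twofold, giving D = −1.
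4. Verify that the deficit tracks genotype after a marker swap. Separate transfers using one marker are an alternative, though they can overlook competition-dependent defects.
5. If the defect holds, size the rescue. For 80% power at a two-sided 5% level, you need roughly 16 × s²/d² recipients per group, plus one or two when groups are small. Here s is your own within-group standard deviation of L, and d is the smallest recovery worth detecting, no larger than the magnitude of D. A twofold target takes nearly seven times as many mice as a sixfold target by this formula.
6. Budget for wild-type, knockout and rescued groups in every run. Define success as improvement over the knockout toward the concurrent wild-type value.
7. Include absolute counts and division and death assays if you intend to claim restored expansion.

In the animal request, describe your existing CD8+ result as confounded with congenic background, and the other lineages as showing no detectable effect in this assay.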